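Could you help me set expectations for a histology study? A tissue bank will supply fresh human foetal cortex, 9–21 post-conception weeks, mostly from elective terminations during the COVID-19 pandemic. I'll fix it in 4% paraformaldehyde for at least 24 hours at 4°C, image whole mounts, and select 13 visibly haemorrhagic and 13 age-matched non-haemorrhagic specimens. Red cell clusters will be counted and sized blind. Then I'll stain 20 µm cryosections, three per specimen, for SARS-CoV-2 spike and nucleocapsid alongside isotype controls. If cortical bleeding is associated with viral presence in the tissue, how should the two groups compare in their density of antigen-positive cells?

Let's follow a specimen from collection to the microscope, asking what each step could do to the comparison. First, termination and dissection can tear fragile vessels, so we may label some freshly damaged tissue as haemorrhagic. That damage cannot put viral antigen into cells, however, so it would dilute a real association. To erase it, procedural bleeds would have to make up most of our haemorrhagic group. Both groups undergo collection, and nothing given suggests that degree of misclassification. We can check by recording the termination method and looking for haemosiderin or a macrophage response, which mark older bleeds.

Next comes paraformaldehyde. Besides preserving tissue, it masks epitopes, and "at least 24 hours" allows unequal exposure. To distort the comparison, fixation would need to differ substantially between groups. We select specimens after a common fixation procedure, so this is unlikely, and uniform antigen retrieval should limit the loss of sensitivity. Whole-mount imaging, freezing and sectioning are also shared, with no evident reason to favour either group.

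Fixation also makes red cells more autofluorescent, and their haem can develop a peroxidase substrate if we use chromogenic detection. This deserves more attention because blood is what defines our groups. But either signal would appear in the isotype sections, as would much of the nonspecific antibody binding around damaged tissue. If we compare matching regions and count nucleated cells with staining above that background, excluding erythroid cells by morphology, blood is unlikely to manufacture the difference.

So, if the association holds, we should expect a higher density of antigen-positive cells in the haemorrhagic cortex, with few or none in most age-matched controls. Spike and nucleocapsid should agree in direction, although their counts may differ, and some haemorrhagic specimens may be negative. That result would support an association with viral antigen, without establishing that the virus caused the bleeding.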